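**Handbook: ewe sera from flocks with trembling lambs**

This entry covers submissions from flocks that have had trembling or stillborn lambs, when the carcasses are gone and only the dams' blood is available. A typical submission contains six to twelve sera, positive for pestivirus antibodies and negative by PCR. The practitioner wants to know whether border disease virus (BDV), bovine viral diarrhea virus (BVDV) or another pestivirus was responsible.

1. Include classical swine fever virus (CSFV) genotypes 1 and 2 alongside BDV and BVDV immediately. With genotype 1 alone, CSFV-related ovine infections can type as BDV.
2. Prefer two genotype 2 strains, plus the ovine virus, because titers vary by strain.
3. Compare each species' highest endpoint titer, because averaging masks strong reactions.
4. Report probable BDV only with a consistent fourfold lead, including over genotype 2.
5. Refer genotype 2 leads of at least fourfold over BDV and BVDV to the veterinary authority, because CSFV needs excluding.
6. Sequence later abortion material, because this pattern has little validation.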